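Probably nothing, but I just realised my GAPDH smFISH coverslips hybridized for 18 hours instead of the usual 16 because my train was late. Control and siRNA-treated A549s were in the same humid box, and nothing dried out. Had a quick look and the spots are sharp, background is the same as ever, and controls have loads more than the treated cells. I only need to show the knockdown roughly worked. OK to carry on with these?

Yes, carry on. Sixteen hours is really just a convenient overnight incubation, and two more make no practical difference to smFISH. The main risks would be drying or extra background, and you have seen neither. Both conditions also had the same time in the same box, so the comparison is fair.

Image them with identical settings, choosing the exposure on the controls so that nothing saturates, and pick fields in DAPI so you aren't drawn to the best knockdown. Around 50 cells per condition is plenty for a rough answer. GAPDH is abundant enough that spots may merge in the controls, which would understate the knockdown, so use background-subtracted intensity per cell if they are too crowded to count.

Just put 18 hours in your notebook and use the data as normal.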